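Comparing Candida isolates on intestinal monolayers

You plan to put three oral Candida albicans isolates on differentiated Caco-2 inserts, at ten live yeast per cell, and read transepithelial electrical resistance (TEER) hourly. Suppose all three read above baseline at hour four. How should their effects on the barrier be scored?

Do not score them as intact. Live yeast push TEER up for roughly six hours, even while C. albicans at this dose is opening junctions.

To get an interpretable result, add Lucifer Yellow apically at 1 mg/mL with the inoculum and track basal fluorescence for at least seven hours. Divide each insert's gain from time zero by the gain in yeast-free controls and multiply by 100. Because leakage trails injury, also stain parallel inserts for ZO-1 at two hours. Score broken ZO-1 outlines as early damage, and values reliably above 100 as increased leakage.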